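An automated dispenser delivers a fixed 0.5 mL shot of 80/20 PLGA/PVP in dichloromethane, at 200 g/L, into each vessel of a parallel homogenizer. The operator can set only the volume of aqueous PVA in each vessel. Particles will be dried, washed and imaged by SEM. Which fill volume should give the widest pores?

Droplets harden as dichloromethane leaves them, and water holds only about 1–1.5% v/v. Hardening therefore depends on r = oil volume / bath volume. Plausibly, though this is untested, low r freezes PVP domains while tiny, and high r lets PVP escape.

Pores peak empirically above saturation, at r = 0.02–0.025, being submicron at 0.01 and small or absent from 0.03. Hence bath volume = 0.5 mL / r = 20–25 mL. Filling to 50 mL to dissolve everything misses the peak.

The evidence is limited, so confirm by imaging particles from 33, 25, 20 and 17 mL fills.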